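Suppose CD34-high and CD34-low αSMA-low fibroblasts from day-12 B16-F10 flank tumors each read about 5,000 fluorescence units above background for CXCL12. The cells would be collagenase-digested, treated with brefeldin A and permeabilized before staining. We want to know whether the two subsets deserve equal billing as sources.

Consider where the light originates. The cytometer adds fluorescence from antibody inside a cell to fluorescence from antibody on it, so 4,000 inside plus 1,000 outside looks identical to the reverse. In digested B16-F10, the CD34-low αSMA-low signal really is mostly outside.

An intact membrane excludes antibody, which lets you see the outer portion alone. Stain part of each digest cold and unpermeabilized beside the permeabilized part, matching the antibody and giving each a background control. Credit a mostly surface-stained subset as a source only when separate evidence, such as Cxcl12 mRNA, supports it.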